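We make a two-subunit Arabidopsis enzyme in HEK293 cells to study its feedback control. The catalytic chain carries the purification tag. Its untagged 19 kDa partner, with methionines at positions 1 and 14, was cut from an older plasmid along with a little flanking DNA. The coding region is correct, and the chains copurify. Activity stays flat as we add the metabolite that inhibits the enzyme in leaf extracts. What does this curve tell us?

The usual reading is that the complex lacks feedback control, but this assumes that a correct coding region guarantees a complete protein. Follow how the curve arises.

Ribosomes scan the leader before choosing a start, so inherited bases may shift initiation to methionine 14. If the shortened chain still assembles, the partner's tag recovers both forms. Let f be the truncated fraction of complexes. At any metabolite concentration:

Observed activity = (1 − f) × intact activity + f × truncated activity.

If inhibition needs the terminus and f approaches one, the curve flattens despite excellent purification.

You therefore need to minimize f and measure truncated activity separately. Reclone without the flanking DNA, keeping residue two native and the terminus untagged. Also build a version starting at methionine 14, and sequence both from promoter through downstream junction. The mass difference is 13 × 0.11, or about 1.4 kDa. On a gel resolving this, expect one band above the control. Then compare dose responses, including the catalytic chain alone.

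Evidence for this mechanism is thin, so settle doubtful bands by mass spectrometry.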